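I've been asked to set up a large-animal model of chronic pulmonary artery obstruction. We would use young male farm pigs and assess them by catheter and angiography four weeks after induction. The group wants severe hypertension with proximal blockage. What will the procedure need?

My instinct is to combine insults, but that adds needless work. In young, uncastrated Landrace × Large White males, long silk alone leaves large arteries blocked and mean pulmonary pressure around 50 mmHg at four weeks.

I need three weekly sessions (left, right, left), sparing the right cranial lobe. Each takes about 15–30 size 0 strands, 15 cm long, flushed in individually. I stop above 40, 45 and 50 mmHg respectively, or earlier for falling output, complete occlusion or mean systemic pressure under 60 mmHg. I'll order that cross at 25–30 kg and use only silk.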